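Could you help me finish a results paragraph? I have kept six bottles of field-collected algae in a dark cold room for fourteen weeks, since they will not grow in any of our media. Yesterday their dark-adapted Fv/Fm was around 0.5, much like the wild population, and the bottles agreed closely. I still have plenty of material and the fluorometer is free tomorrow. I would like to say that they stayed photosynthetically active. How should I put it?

Use tomorrow for rapid light curves. Stored algae can give 0.5 in every bottle without measurable electron transport, since Fv/Fm reflects only potential efficiency.

Darken each aliquot for five minutes, then give nine 20-second light steps, rising to an intensity that saturates fresh cells. From each step's irradiance E, fluorescence F and pulse maximum Fm′, calculate relative transport as 0.5 × E × (Fm′ − F)/Fm′. Include active algae and a filtered blank as instrument checks.

Write "active" only if you detect transport. Until then, write only "variable fluorescence was still detectable".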